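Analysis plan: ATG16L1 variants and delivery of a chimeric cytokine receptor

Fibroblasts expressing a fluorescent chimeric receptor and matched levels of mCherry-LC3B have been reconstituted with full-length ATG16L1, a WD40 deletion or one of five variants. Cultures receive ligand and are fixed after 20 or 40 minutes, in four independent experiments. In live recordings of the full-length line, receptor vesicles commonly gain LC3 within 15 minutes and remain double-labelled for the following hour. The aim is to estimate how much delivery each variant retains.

The primary analysis will use the ligand-only samples. Fixed images understate delivery when a receptor meets LC3 only briefly, which is the probable reason IL-10RB needs bafilomycin A1 pretreatment before its WD40-dependent overlap can be seen. This chimera remains with LC3 beyond both fixation times, so arrivals will still be visible when counted. No drug treatment will be added.

An analyst blinded to genotype will segment receptor vesicles using common thresholds. The outcome for each cell will be the number of LC3-positive receptor vesicles divided by all receptor vesicles. Total vesicle counts will be reported separately to expose differences in uptake. Chance overlap will be estimated by displacing one channel within the cytoplasm.

Cell values will be averaged within each experiment, which will be the unit of replication. We will use the earlier endpoint that clearly separates the full-length and deletion controls. Retained delivery will be calculated as (variant − deletion)/(full-length − deletion) and reported with a confidence interval. If neither endpoint separates the controls, variants will not be ranked.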